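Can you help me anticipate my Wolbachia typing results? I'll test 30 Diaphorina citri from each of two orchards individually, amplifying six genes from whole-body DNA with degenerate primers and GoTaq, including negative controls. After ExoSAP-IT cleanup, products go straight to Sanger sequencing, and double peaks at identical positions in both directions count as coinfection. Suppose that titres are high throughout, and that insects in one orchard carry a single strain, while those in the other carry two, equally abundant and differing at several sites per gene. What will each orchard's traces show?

I first want to compare the size of an error signal with that of a real second allele. Taq makes roughly one error per ten thousand to hundred thousand bases copied, so after amplification perhaps a few molecules in a thousand, at most, are wrong at a given position. A convincing secondary Sanger peak needs roughly 15 to 20% of the molecules. Even a first-cycle error could only reach that level with a handful of starting templates, whereas high-titre insects should supply thousands or more. Direct sequencing averages these scattered errors away, and sequencing artefacts seldom recur at the same position in both directions. False coinfections should therefore be very rare.

Next I wonder whether amplification could hide a real strain. Starting at equal abundance, one allele would need about a fivefold advantage to push the other towards the detection limit, equivalent to roughly 5 to 6% more amplification per cycle over 30 cycles. A primer mismatch could do that at one locus, but degenerate primers aimed at conserved sites reduce the chance, and losing the same signal at all six genes is implausible.

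I also consider length differences, especially if wsp is among the genes. An insertion or deletion would put the two sequences out of register and produce overlapping peaks downstream in each read. That could complicate one locus, but housekeeping gene alleles usually differ by substitutions and would remain readable.

I expect the singly infected orchard to give clean single peaks at all six genes. Essentially all 30 insects from the other orchard should show double peaks at the sites where the strains differ, confirmed in both directions, with single peaks elsewhere. The paired heights will be comparable, though not exactly equal, because dye incorporation varies. Your rule should separate the orchards correctly, although assigning the mixed bases to individual alleles would require cloning or known reference sequences.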